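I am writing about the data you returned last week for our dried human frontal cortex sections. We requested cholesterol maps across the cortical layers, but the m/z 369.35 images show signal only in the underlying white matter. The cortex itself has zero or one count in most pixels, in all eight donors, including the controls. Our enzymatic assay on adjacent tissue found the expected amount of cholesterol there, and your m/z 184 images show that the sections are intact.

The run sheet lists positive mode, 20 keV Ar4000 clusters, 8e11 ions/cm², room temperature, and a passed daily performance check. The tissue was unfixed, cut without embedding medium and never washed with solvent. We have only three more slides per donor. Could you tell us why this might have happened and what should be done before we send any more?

The likeliest cause is that our argon cluster beam was too insensitive for cortical cholesterol. It is gentle but ionises cholesterol poorly, and can leave grey matter almost blank. In dried sections at room temperature, cholesterol also accumulates at the surface of white matter. Our low dose sampled only the surface, and loss under vacuum may have contributed. This is compatible with your assay, and the daily check would not reveal it.

Please keep your remaining slides at -80 °C while we do the following.

1. We will sum the existing spectra in bands parallel to the cortical surface. Sparse counts may still give layer profiles if the peak exceeds background.

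2. On a section already analysed, we will compare water clusters with argon at matched dose, at another facility if necessary. Water enhances ionisation and can raise grey matter signal around a hundredfold, though we must confirm the gain on your tissue. C60 is a less dependable alternative, as it too can miss grey matter.

3. If water is unavailable, we will increase the argon dose stepwise to about 1e13 and then 1e14 ions/cm², using 30 to 50 µm pixels. Clusters tolerate this, and a growing cortical peak would show that sampling was a limitation.

4. If these fail, we will ask for spare control tissue to compare cooled analysis, below about -100 °C, with a thin silver coating, which enhances cholesterol as adducts at m/z 493 and 495.

Send study slides only once a pilot shows cortical signal reproducibly above background, starting with one per donor. Otherwise, the best options are MALDI with on-tissue derivatisation for maps, or mass spectrometry of microdissected layers for concentrations.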